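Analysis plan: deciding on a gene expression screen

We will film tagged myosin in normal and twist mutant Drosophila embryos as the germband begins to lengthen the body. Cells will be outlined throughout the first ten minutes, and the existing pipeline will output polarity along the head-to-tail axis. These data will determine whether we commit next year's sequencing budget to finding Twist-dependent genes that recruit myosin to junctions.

The pipeline's score will not decide the screen. It multiplies amplitude by cos(2δ), where δ is misalignment, and in this tissue alignment differences magnify the early twist deficit. Amplitude alone shows no clear deficit, though it briefly grows slightly faster in normal embryos. Because findings vary among laboratories, we will verify this locally. We will obtain each cell's amplitude and angle from the period-2 Fourier component of perimeter intensity, then compare amplitude, its rate and absolute misalignment across embryos. Sequencing will proceed only if amplitude or rate differs and density on back-to-belly junctions confirms reduced recruitment.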